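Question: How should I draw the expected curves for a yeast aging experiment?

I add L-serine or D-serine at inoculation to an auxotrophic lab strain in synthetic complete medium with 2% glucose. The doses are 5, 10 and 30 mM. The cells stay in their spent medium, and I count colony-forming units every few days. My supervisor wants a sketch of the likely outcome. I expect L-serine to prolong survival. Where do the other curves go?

Best answer: Put D-serine on top of the untreated curve at 5 mM, but between untreated and L-serine at 10 and 30 mM. Keep those two higher D curves close together, because the D benefit levels off while the L benefit keeps rising.

It is tempting to put every D curve at baseline, since D-serine cannot feed a serine-requiring mutant and, at 10 mM, leaves medium pH alone. Those facts only address two ways of acting. At high doses it still prolongs survival, by an unknown mechanism that L-serine might share.

Include untreated flasks, then calculate three differences in mean lifespan, with confidence intervals, at each dose. L minus untreated is the total benefit, D minus untreated checks your control, and L minus D is the stereospecific advantage. If you later add pathway mutants, test them at low and high doses, since a high dose can conceal a gene requirement.

Leave exact days off your sketch. This ordering rests on limited evidence from one strain and medium, so let your own dose series confirm it.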